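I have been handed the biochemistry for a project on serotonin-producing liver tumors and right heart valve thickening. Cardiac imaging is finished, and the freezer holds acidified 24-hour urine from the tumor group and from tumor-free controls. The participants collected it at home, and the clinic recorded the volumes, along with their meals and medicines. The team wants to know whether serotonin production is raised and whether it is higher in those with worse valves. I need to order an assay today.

Urinary 5-hydroxyindoleacetic acid (5-HIAA) reflects serotonin production only as far as the surplus is broken down through monoamine oxidase. I know it can disappoint in mice with these tumors, staying near control levels while their right heart valves remodel. Mice can also glucuronidate serotonin, which is a plausible but untested explanation. For them, I would measure serotonin itself in 24-hour urine and use ln(serotonin/creatinine), first piloting both analytes because laboratories report mixed results.

These collections came from people, though. Humans convert most of their serotonin to 5-HIAA, and it remains the standard marker in patients. I have no reason to change the readout.

I will order the routine 5-HIAA assay and multiply each concentration in mg/L by the daily volume in liters to get mg per 24 hours. I will check the records for incomplete collections, interfering medicines and foods such as bananas and walnuts. Then I will compare excretion with the controls and the laboratory's reference interval, and plot it against valve severity.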